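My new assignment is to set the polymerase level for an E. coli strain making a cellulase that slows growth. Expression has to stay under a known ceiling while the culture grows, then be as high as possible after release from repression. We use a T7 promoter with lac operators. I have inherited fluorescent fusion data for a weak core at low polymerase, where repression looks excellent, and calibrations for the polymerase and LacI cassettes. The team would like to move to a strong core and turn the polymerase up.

Both proposed changes increase the drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. That matters because repressed T7 promoters leak in proportion to x however much LacI is present. Our weak construct may simply have a leak too small to see. Reusing its floor would let me approve almost any polymerase level.

The model I need, with R for LacI level, is:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

First, I will read each finished promoter without polymerase. If an operator junction has created a host promoter, I will rebuild it or include that activity in the background β.

Second, I will titrate polymerase on the reference core without LacI, fitting β, maximum α, K_A and m. I will not fix m at 1.

Third, I will titrate LacI at fairly strong drive, where the floor stands clear of background. The falling part gives K_R and n, and the plateau gives δ = (floor − β)/x. The calibration must show LacI still increasing there, or I am only seeing the inducer run out of effect.

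Fourth, I will get the strong core's K_A from unrepressed output at subsaturating polymerase, keeping the operators unchanged so that the repression parameters carry over.

Fifth, I will measure fully repressed output for both cores at two polymerase levels. Floor minus β should fall on one line through the origin against x, and I will judge prediction errors on a log scale. Transfer across polymerase levels has less support than transfer across cores, so this check matters here.

For ceiling C, the limit is then T ≤ K_A(C − β)/δ. A core with a tenfold smaller K_A permits tenfold less polymerase. I will stay below that limit and check the full equation at our actual LacI level. If production is then inadequate, we need another operator arrangement, with K_R, n and δ refitted.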